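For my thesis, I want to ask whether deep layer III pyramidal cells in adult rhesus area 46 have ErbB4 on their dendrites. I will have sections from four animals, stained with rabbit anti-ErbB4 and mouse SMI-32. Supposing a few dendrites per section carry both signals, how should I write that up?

Find out whose dendrites they are first. In area 46, some belong to large multipolar ErbB4-expressing cells that SMI-32 also labels. I suspect those are interneurons, though they could be excitatory cells of odd shape or cut at a slant.

Trace each dendrite back by confocal microscopy and look for a pyramidal cell body with a dominant apical dendrite, leaving untraceable pieces unclassified. Then test ErbB4 against neurogranin, another principal-cell marker, in spare sections. Describe conflicting results as unresolved, and claim pyramidal expression only if anatomy and neurogranin both point that way.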